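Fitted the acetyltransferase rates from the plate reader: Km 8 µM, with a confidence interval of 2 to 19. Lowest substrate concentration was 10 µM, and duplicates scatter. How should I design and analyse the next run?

Extend the substrate range downwards. All your points lie above the fitted Km, so the data barely constrain it, and for now you can only say it is probably below about 20 µM.

I would use a twofold series from 0.5 to 128 µM, in triplicate, with the other substrate fixed at five to ten times its Km if that is practical. Include no-enzyme blanks at each concentration and a no-substrate control. First check that doubling the enzyme doubles the rate, then choose a concentration well below your lowest substrate, ideally low nanomolar.

Signal will probably be the limitation. Initial rates should use about the first 10% of conversion, which is only 0.1 µM product at 1 µM substrate. That is too little for DTNB in a plate, so if you are reading absorbance, consider fluorescent CoA detection with CPM in stopped samples. Keep DTT and mercaptoethanol out of either assay, and run a CoA standard curve. If you must stay with absorbance, fitting full progress curves is an alternative, provided you account for CoA inhibition and the enzyme stays stable.

To reduce scatter, use master mixes, pipette at least 5 µL, equilibrate the plate to temperature and start reactions with a multichannel. Adding 0.01% Triton X-100 helps stop dilute enzyme sticking to plastic. Spin out bubbles and inspect each trace before taking its slope.

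Fit the individual blank-corrected rates directly to the Michaelis-Menten equation by nonlinear regression, and report profile-likelihood confidence intervals. Check the residuals, weighting the fit if scatter grows with rate, and use a substrate inhibition model only if rates fall at the top. Repeat on three days with fresh dilutions, fitting each separately, and call the result an apparent Km unless the other substrate is saturating. If it comes out near 2 µM, shift the series down again.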